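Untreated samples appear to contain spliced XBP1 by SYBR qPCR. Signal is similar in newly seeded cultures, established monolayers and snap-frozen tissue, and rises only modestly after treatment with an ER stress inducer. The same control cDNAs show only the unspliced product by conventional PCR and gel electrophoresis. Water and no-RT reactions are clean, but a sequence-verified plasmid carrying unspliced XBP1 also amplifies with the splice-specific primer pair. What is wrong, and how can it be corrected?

The splice-specific primers are amplifying unspliced XBP1, as the plasmid control shows. The transcripts differ by only a 26-nucleotide intron, and similar sequence at its two ends allows a junction primer to anneal to the unspliced form. Abundant unspliced transcript then produces a constant background that compresses the apparent induction.

First run an annealing gradient from about 60 to 68 °C with primers at 100 to 200 nM, comparing equal, cDNA-like copy numbers of spliced and unspliced templates. Aim for a separation of at least 10 cycles, equivalent to roughly 0.1% cross-reaction, while retaining 90 to 110% efficiency on the spliced template. Dilute plasmids away from the PCR bench to avoid contamination.

If discrimination remains poor, redesign the junction primer so that its last few 3′ bases mismatch the unspliced sequence, checking the alignment at both intron boundaries. Use a hot-start polymerase without proofreading activity, which could otherwise remove those mismatches. Validate against both templates, since a single melt peak does not establish isoform specificity. A junction-spanning hydrolysis probe is a good alternative, and conventional PCR across the intron, resolved on 3% agarose, is a dependable semiquantitative fallback.

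The existing cDNAs can be rerun, but the current values should not be rescued by background subtraction. Include the unspliced plasmid and an induced sample on each plate, and measure total XBP1 alongside, because stress also increases its transcription.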